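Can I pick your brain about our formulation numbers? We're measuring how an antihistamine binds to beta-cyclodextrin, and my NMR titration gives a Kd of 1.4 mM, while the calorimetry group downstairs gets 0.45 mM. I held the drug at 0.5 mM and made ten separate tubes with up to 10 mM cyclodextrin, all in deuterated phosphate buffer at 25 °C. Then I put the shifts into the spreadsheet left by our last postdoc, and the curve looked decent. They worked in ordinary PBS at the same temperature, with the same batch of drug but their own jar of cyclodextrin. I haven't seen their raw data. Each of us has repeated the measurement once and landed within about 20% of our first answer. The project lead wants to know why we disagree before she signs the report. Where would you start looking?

I'd start with the spreadsheet, then compare the binding models. Your repeats suggest a systematic difference, and a decent-looking curve can hide the wrong equation.

1. Check whether it treats added cyclodextrin as free cyclodextrin. At 0.5 mM drug, that inflates Kd. Refit with the quadratic 1:1 equation, for example in BindFit, letting the limiting shifts float. This alone would only bring 1.4 down to roughly 1.1 mM, so check the units and cell ranges too, and keep looking.

2. See whether it follows one proton or averages separate fits. A small or nearly linear shift can put Kd out severalfold, enough to explain your gap. Fit each resolved proton separately, and if they agree or only such signals stray, fit them together and report the shared Kd with the per-proton spread.

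3. Look for a second binding event. Many antihistamines have two aromatic rings and can pick up another cyclodextrin at high concentration. If the residuals curve, protons with large, saturating shifts disagree, or Kd falls when you drop the top points, try a model with two cyclodextrins per drug.

4. Ask downstairs for their thermograms, concentrations, dilution blank and fitted stoichiometry. Binding this weak often gives a shallow curve that is sensitive to blank subtraction. If the stoichiometry is far from one, have them check concentrations and refit with it fixed.

5. Check your shift reference. DSS and TSP can interact with cyclodextrin and move, so try referencing to residual water or a trace of methanol.

6. Compare pH and salt, especially if the drug has a pKa nearby, since the neutral form usually binds more tightly. Remember that pD is about the meter reading plus 0.4, and pKa values also rise in heavy water.

The different jars could contribute, as beta-cyclodextrin holds up to about 14% water, but neither that nor the solvent isotope effect should give a factor of three.

If an afternoon of refitting doesn't settle it, run both methods from shared stocks in PBS with 10% heavy water, placing half your NMR points below 2 mM. Should the report be due first, give both values with their conditions. Both indicate modest binding, and they differ by only 2.8 kJ/mol.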